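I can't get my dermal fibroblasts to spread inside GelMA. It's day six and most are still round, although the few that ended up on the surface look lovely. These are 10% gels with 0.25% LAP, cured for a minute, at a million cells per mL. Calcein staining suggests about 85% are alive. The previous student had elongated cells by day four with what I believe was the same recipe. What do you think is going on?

Most likely your gels are too tightly crosslinked. Good viability and spreading on top suggest healthy cells that can attach but cannot open up space around themselves. A well-cured 10% gel often does this.

The same recipe can give a much tighter network if your GelMA is more highly methacrylated, the lamp is brighter or closer, or the solution cools and sets before curing. Compare the lot, degree of substitution, lamp distance and any chilling or waiting time with the previous student's notes, and measure the irradiance if you can.

Next time, try 5% and 10% gels, each cured for 20, 40 and 60 seconds straight after casting warm, with LAP unchanged. My bet is on 5% at the shortest cure that survives overnight at 37 °C, with processes appearing within two or three days. If any old GelMA remains, include it at your current settings. Spreading in that gel would point to the batch, while round cells in both would point towards the light dose.

If even the soft gels fail, try an earlier passage at two to three million cells/mL in 10% serum, since tired or sparse fibroblasts remodel slowly. After that, switch to GelMA with around 50 to 60% substitution.

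Keep the current gels another week, as they may just be slow. Judge spreading at mid-depth, because cells against the bottom can look misleadingly good.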